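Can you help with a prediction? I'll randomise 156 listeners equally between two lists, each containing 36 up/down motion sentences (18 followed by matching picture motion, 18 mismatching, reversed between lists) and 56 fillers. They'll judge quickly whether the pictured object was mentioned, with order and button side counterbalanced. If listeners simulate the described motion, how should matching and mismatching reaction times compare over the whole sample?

If listeners simulate the motion, hearing about something rising should leave an upward representation active when the picture appears. A picture moving the same way fits that representation, so the object should be recognised and confirmed a little sooner. Interference can occur when a sentence and visual motion compete for processing at the same moment, but your picture follows the sentence, which favours facilitation.

Each listener hears different sentences in the two conditions, so could one set simply being easier create or hide the effect? Within a single list it could, but your reversal removes it from the whole sample. Suppose one set is 30 ms easier and the true matching advantage is 20 ms. One list would show a 50 ms advantage and the other a 10 ms disadvantage, and with 78 listeners in each, these average to the true 20 ms. Every sentence contributes equally to both conditions, so set difficulty cannot bias the pooled comparison. Counterbalancing does the same for order and button side.

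You will have 2,808 trials per condition before exclusions, and the natural analysis is a mixed model of correct reaction times with listeners and items as random effects.

Over the whole sample, matching trials should be faster than mismatching trials. Simulation doesn't fix the size of the difference, but a modest advantage, roughly a few tens of milliseconds at most, is a reasonable expectation.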